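A citrate tube is meant to keep blood liquid so that it can be analysed. It doesn't keep everything else unchanged. On a rotating mixer, platelets gather into clumps, and within hours their count can drop by nearly a third. The general point is that a collection liquid may carry a specimen without preserving the thing to be measured.

Exercise.

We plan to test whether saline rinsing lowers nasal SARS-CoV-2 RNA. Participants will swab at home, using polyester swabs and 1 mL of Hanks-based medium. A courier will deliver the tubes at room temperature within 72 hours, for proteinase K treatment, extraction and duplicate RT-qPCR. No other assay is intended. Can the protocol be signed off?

Solution. The liquid leaves the specimen active throughout a delay, allowing the measured component to decline. The courier's round matches the hours on the mixer, and RNA matches the free platelets, though it is probably lost to RNases. Late deliveries could mimic successful rinsing. Keeping tubes still helps platelets, but won't stop an enzyme.

Revise the kit so that proteinase K is present before the swab. Use nuclease-free water, since RNA seems to be lost in Hanks-based medium even with the protease. Fill each tube with 1 mL at 0.4 mg/mL, which keeps for a fortnight unrefrigerated. The modest evidence available supports your three-day journey. Heat the still-sealed tubes for half an hour at 37°C and half an hour at 75°C, and presume them infectious until this treatment is validated.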